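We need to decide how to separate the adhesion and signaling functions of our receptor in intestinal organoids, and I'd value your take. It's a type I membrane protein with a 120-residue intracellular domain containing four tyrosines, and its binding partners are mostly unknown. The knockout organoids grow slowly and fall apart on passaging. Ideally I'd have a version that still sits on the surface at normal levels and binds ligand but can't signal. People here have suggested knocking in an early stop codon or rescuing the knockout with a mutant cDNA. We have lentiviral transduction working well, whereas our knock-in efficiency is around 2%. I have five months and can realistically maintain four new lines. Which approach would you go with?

I'd rescue the knockout by lentivirus. At 2% efficiency, knock-ins could consume most of your five months, and an early stop may trigger nonsense-mediated decay.

These would be my four lines:

1. Wild-type cDNA sets the standard for rescue.
2. A tail deletion removes signaling without your needing to know the partners. Keep about ten native juxtamembrane residues, including the basic cluster, because cutting flush with the membrane risks ER retention.
3. A mutant with all four tyrosines changed to phenylalanine tests phosphotyrosine signaling while sparing most other interactions.
4. Empty vector provides the matched knockout baseline.

Use a moderate promoter such as PGK, a separately expressed marker and polyclonal pools. Spend the first few weeks checking surface delivery and ligand binding in HEK293T cells, lengthening the stub if necessary. Then sort the organoid cells for surface levels near endogenous, since both mutants may lose endocytic signals. Include 10 µM Y-27632 during transduction and recovery, but withdraw it for assays because it can mask adhesion defects. If the knockouts won't survive transduction, introduce guide-resistant cDNA first and knock out afterward.

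Restored cohesion with persistently slow growth would suggest separable functions. If the deletion rescues neither, adhesion may need cytoskeletal attachment through the tail, making the tyrosine mutant your more informative line.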